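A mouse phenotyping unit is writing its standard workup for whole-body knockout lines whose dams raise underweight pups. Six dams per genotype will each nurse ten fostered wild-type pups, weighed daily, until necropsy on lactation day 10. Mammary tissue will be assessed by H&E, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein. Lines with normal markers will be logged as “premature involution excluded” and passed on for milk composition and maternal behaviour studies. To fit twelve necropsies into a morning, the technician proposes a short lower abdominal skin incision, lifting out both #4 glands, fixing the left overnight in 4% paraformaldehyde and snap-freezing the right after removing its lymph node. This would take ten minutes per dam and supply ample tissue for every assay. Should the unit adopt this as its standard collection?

The #4 glands are the conventional choice, and I see little wrong with their handling. Overnight paraformaldehyde suits these stains, removing the node keeps lymphoid signal out of the lysate, and ten minutes per dam is reasonably quick. Fostered wild-type litters of equal size remove pup genotype and litter size as explanations. Day 10 is well before natural weaning, and the markers cover both early signalling and cell death.

What gives me pause is the word “excluded”. Can two glands speak for ten? A whole-body knockout is present in all of them, so a uniform defect should show in #4. But involution is triggered locally by milk stasis, and one gland can regress while its neighbours keep lactating. With ten pups on ten teats, losing a few glands could slow growth while the remaining ones stay well suckled and look normal. If failure struck glands at random, six dams would give me a fair chance of catching it. If it favoured the thoracic glands, through regional differences in development or nipple function, more dams would not help. I have no evidence that any line behaves that way, but this workup will be applied to many unknown genes, and a short abdominal incision would leave those glands unseen. Looking should cost only a minute or two per dam.

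Could the schedule itself create a signal? Twelve necropsies take about two hours, so removing all the litters at the start could let pSTAT5 fall and stasis begin in the later dams. That is easily avoided.

I am fairly confident that #4 will be representative for most lines, but I would not adopt the short incision. I would keep the proposed #4 processing and reflect the whole ventral skin to inspect all five pairs, fixing a thoracic gland and any that look regressed or engorged before logging an exclusion. Each dam should stay with her pups until her own necropsy.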